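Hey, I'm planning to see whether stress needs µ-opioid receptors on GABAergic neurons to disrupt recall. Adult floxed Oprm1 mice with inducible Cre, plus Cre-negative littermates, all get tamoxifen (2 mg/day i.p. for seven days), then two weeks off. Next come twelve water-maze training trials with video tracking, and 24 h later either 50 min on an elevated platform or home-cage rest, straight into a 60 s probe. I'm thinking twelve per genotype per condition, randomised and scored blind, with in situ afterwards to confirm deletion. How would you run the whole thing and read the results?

Your question is whether stress costs the knockouts less recall than it costs their littermates, so everything rests on the genotype-by-stress interaction. Could deletion itself alter learning, swimming or anxiety? It might, but each genotype has its own unstressed group, so a baseline shift drops out of that comparison. It would only mislead if resting knockouts recalled so poorly that stress had nothing to remove, and your training curves and home-cage probes will show that directly. Giving everyone tamoxifen and two weeks off covers the drug too.

I'd run balanced cohorts at the same time of day, randomise within genotype after training, and keep resting mice away from the stress room. Stagger the platform sessions so each mouse swims immediately afterwards. Choose target-quadrant time as the primary measure, with platform proximity as support, and take speed and wall-hugging from the same tracks. Confirm Oprm1 loss in GABAergic cells by in situ, then fit a two-way model and report the interaction with its confidence interval. Twelve per group suits a large effect, though a partial rescue could stay unresolved.

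Run it as planned. If stressed Cre-negative mice fall towards the 25% chance level while knockouts keep their preference in both conditions, with a clear interaction, stress needs these receptors for its full effect on recall. If both genotypes drop similarly despite good deletion, the receptors you removed are not essential.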